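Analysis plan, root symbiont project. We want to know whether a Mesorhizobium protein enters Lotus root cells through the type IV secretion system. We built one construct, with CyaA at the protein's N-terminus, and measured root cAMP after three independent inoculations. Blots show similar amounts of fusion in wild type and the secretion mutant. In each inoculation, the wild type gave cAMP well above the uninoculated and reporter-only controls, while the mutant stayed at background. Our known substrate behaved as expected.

The usual approach is to judge delivery from one fusion, which can miss a substrate that only travels efficiently with CyaA at its other end. That flaw matters when the sole construct reads negative, however well it is expressed. Ours reproducibly exceeds background and loses its signal in the mutant, so this placement evidently permits delivery. We will therefore make the ordinary comparison of wild type, mutant and controls, treating inoculations as replicates, and report secretion-dependent translocation. This conclusion does not require a second construct.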